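I nearly took perfect overlap between a fluorescent reporter and an antibody stain as proof that the reporter marks the right cells. Yet if it retains a scrap of the native protein, the antibody can stain the reporter itself, wherever it appears.

Phage genome ends can mislead too. Read edges and a coverage step can agree on a position short of the real end, since both come from a library that, for unknown reasons, underrepresents the tip. Neither pair offers two independent checks.

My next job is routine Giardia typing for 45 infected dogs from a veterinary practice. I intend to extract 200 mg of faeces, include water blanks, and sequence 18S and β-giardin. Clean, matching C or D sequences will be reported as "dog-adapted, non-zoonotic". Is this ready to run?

I'm also letting one result vouch for another that could fail with it. The second locus is my antibody, and an assemblage that amplifies poorly is my missing genome tip. Owners of dogs with mixed infections could be falsely reassured.

So the plan needs changing. Both assays often miss assemblage B, probably because they favour other members of a mixture, and clean agreement doesn't exclude a zoonotic co-infection. I'll run glutamate dehydrogenase on all 45 and accept reliable A or B from any locus. Where only C or D appears, the report will say "undetermined" unless assays able to reveal both A and B in mixtures have succeeded.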